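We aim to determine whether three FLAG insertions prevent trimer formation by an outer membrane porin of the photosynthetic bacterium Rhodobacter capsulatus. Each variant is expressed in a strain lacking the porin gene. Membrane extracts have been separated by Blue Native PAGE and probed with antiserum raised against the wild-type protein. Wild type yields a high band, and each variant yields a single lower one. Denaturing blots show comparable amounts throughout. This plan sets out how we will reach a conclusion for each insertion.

A native immunoblot band appears only when a species survives extraction, reaches the blot and binds enough antibody. Polyclonal binding may depend on a few epitopes, which FLAG can disrupt or trimer packing can bury. Trimers, particularly scarce ones, may thus go unseen beside an obvious smaller form. Matching denaturing signals cannot rule this out, and our three identical patterns may have different causes.

1. We will verify outer membrane localization through fractionation and protease treatment of intact cells, requiring a periplasmic marker to stay protected. We will confirm that each variant dissolves in the detergent.
2. The central comparison will be two native blots of the same extract, developed with antiserum and anti-FLAG respectively. Both will carry untagged wild type, the deletion strain and an active porin with FLAG at another position.
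3. We will optimize each antibody on native blots across short and long exposures, allowing for much higher concentrations than denaturing blots need.
4. Because both probes can fail together, all variants will undergo functional testing. We will gather at least 100 bilayer insertion events per variant across at least three membranes and look for the wild-type conductance class. Deletion-strain fractions will reveal background channels. We will also measure solute uptake in cells at native expression. Conductance will count as evidence of assembly only if it distinguishes trimers from single barrels.
5. Contradictory findings will prompt an SDS second dimension before probing, or mass spectrometry of the trimer region. Neither is validated for this purpose, so wild type will serve as a check.

A specific trimer band on either blot will establish that some trimers form, without giving their proportion or excluding a partial defect. Preserved function without that band will be reported as compatible with masked, sparse or detergent-labile trimers, or active smaller units. We will conclude that assembly or stability is impaired, possibly indirectly, only where both antibodies detect exclusively smaller forms and function shifts accordingly.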